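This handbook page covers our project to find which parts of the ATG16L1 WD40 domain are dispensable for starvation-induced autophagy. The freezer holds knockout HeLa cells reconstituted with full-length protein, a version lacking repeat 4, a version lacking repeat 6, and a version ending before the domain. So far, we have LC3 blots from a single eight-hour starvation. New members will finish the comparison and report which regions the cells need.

1. Expect both repeat deletions to be nearly inactive. A broken propeller can block FIP200 binding elsewhere, so failure reveals no repeat-specific role.
2. Compare expression-matched lines with the knockout. Whole-domain removal should be milder, implicating the remnant.
3. Sample at 0, 1, 3, 6 and 12 hours, because late endpoints hide delays. Calculate flux as normalized LC3-II with bafilomycin minus without.
4. Compare long-lived protein degradation directly between untreated lines, because stimulation can conceal basal defects.
5. Verify these expectations yourself, since other labs find whole-domain removal largely harmless.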